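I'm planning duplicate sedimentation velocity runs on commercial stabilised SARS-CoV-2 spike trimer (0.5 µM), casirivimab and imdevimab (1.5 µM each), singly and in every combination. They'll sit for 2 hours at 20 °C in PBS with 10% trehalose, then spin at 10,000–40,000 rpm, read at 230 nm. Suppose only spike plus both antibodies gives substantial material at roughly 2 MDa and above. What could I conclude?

The useful benchmark is the largest complex that one spike can form. A glycosylated trimer is roughly 0.55 MDa, and six IgGs add 0.9 MDa, giving about 1.5 MDa. Substantial material at 2 MDa and above therefore implies more than one trimer. Masses inferred from sedimentation depend on shape and on correcting for the density and viscosity of the trehalose, so a distribution extending well past 2 MDa is more persuasive than a shoulder near it.

Aggregates or impurities in the stocks could also sediment quickly, but they would appear in the single-component runs, and in the pairs containing that stock. To mislead you, they would have to be substantial in the triple mixture yet nearly absent everywhere else under identical conditions. Your controls make that very unlikely.

The triple mixture also contains twice as much IgG as either spike-antibody pair. However, each antibody alone already supplies 3 µM of binding arms for 1.5 µM of receptor-binding domains, assuming your spike concentration refers to trimer. More of the same antibody should favour saturation over bridging, so dose is an unlikely explanation. Running each at 3 µM with spike would confirm this.

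One practical concern is that the full mixture contains roughly 0.65 mg/ml protein, which could give an absorbance of several units at 230 nm in a 12 mm cell. Check it beforehand, and use 3 mm centrepieces or 280 nm if needed to keep the signal linear.

With scans in range, you could conclude that the two antibodies together assemble spike into higher-order complexes that neither forms appreciably alone at these concentrations. The likeliest explanation is that bivalent IgGs bound to their non-overlapping epitopes cross-link separate trimers. The result would not establish an exact stoichiometry, or show that such cross-linking occurs on virions or contributes to neutralisation.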